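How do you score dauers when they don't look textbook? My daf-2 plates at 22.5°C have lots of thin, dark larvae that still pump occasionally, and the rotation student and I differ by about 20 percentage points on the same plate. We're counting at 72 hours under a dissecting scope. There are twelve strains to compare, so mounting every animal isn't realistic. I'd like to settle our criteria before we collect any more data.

I'd make survival in 1% SDS your definition of a dauer. At 22.5°C, daf-2 gives a mixture of true dauers, slow L2d larvae and partial dauers, which two careful people can easily divide differently. Your thin, dark pumpers probably belong to the last two groups, and SDS kills animals that lack the sealed mouth and resistant cuticle.

Start with a two to four hour egg lay, aiming for 80 to 100 animals on each of three well-fed plates per strain. At scoring, count the total and the L4s and adults, including any animals on the walls. Wash everything into 1% SDS for 30 minutes with gentle rocking, rinse in M9, and transfer to a fresh plate. Count those that move or respond to touch within the hour. Use glass pipettes, since worms stick to plastic, and include daf-2 dauers raised at 25°C and fed N2 larvae as controls.

Report three classes: SDS-resistant dauers, L4s and adults, and the remaining delayed or dauer-like larvae. Keeping that last class matters because some genotypes, such as daf-16 combinations, make partial dauers that SDS alone would count as normal development. For strains with many of these, mount ten or so untreated animals and check for alae and a constricted pharynx.

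Your time point may also be catching animals in transition. Try parallel plates at 72 and 96 hours, and adopt 96 if the ambiguous class shrinks, removing and counting adults before their progeny confuse things. Mix the strains within one box too, as half a degree matters here.

If SDS proves impractical, call an animal a dauer only if it is radially constricted and doesn't pump during ten seconds of observation. Whichever rule you use, both score the same coded plates first, and start collecting once you agree within about five points.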